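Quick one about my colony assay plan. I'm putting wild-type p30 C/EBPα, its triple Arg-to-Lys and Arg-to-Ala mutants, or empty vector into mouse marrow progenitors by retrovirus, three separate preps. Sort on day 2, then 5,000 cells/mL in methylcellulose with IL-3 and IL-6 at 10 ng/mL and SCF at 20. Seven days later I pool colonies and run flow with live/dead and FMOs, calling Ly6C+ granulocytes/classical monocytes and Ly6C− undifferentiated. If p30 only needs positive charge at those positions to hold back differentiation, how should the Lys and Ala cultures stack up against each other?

Lysine keeps arginine's positive charge but loses its guanidinium group and can't be modified by arginine methyltransferases. Alanine loses the charge as well. So if charge is all p30 needs at those positions, the Lys mutant should still restrain differentiation and the Ala mutant should be impaired.

I did wonder about your Ly6C-negative gate, since mature non-classical monocytes would land there too. To overturn the comparison, though, they would have to make up a large share of the Ala culture in particular. Seven days in IL-3, IL-6 and SCF mainly yields granulocytes, Ly6C-positive monocytes, some macrophages and remaining progenitors, and gives little support to non-classical conversion. Any mature cells that have lost Ly6C will make the negative fraction an overestimate of true progenitors, but that should mostly narrow the gap by undercounting differentiation in the more mature culture. It is unlikely to reverse the order, so the gate is adequate for this comparison.

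Compare the Ly6C-positive percentage of live cells within each prep, using wild-type p30 and empty vector as your two reference points. Under the charge-only model, the Lys cultures should resemble wild-type p30, with a larger Ly6C-negative fraction, while the Ala cultures should have clearly more Ly6C-positive cells, shifting towards or possibly beyond the empty-vector level.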